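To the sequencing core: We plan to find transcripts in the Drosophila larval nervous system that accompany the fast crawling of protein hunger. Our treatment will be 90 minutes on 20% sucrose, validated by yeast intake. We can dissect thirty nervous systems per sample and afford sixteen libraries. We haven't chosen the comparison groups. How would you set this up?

Thanks for asking before you dissect. Your validation confirms one consequence of the diet, whereas sequencing will register all of them. Whenever a treatment carries a second stress, that stress contributes to the gene list, and it may even be the source of the behavior you care about.

Here the second stress is probably osmotic. These larvae drink roughly twice the normal amount, and a short stay on water, with no protein at all, restores their crawling. A simple comparison with fed animals could therefore file thirst-related genes under protein hunger.

Yeast intake validates the appetite but not the cause of the speed, so movement, feeding and expression each need testing for rescue. Prepare four libraries from each of four time-matched groups: standard food, sucrose throughout, sucrose followed by 15 minutes on plain water, and complete food containing 20% sucrose. The last keeps the sugar while leaving yeast appetite normal. Track and feed siblings from every group, and don't let larvae queue in water before dissection. Transcripts may recover more slowly than crawling does, so call one a protein candidate only if it persists after water and is also unchanged on the sweetened complete food.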